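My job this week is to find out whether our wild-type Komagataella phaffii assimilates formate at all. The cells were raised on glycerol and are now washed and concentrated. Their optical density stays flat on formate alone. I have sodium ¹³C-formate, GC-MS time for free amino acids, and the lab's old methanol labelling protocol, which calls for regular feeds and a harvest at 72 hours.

The enrichment of a free amino acid reflects a running balance between tracer coming in and unlabelled carbon recycled from the cell. Methanol supplies up to two NADH per molecule and can keep label rising for days. Formate supplies one, while its assimilation costs ATP and reductant. My cells will probably starve despite the feeds, letting recycled carbon take over. At 72 hours I'd expect label to have faded nearly everywhere, except perhaps in methionine.

So the essential change is to harvest at about 24 hours, during active consumption.

First, I'll start replicate flasks at 30 mM labelled formate, alongside twins on unlabelled formate. Besides the main harvest, I'll sample at 2 hours for entry points and at 72 for decline.

Second, I'll measure what remains every six hours or so and refill to 30 mM. Subtracting the reading from the last post-feed level, then dividing by time and cell density, gives the uptake rate. A steep fall overrides the clock, and I harvest on the spot.

Third, samples go into 60% methanol at about −27 °C, quickly onto a filter, and into hot 75% ethanol.

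Fourth, I'll remove natural isotope contributions from everything but the metabolite's own carbons and normalise the isotopologue areas to their sum. Labelling is the decrease in M+0 against the twins. A fragment counts only if its control is within 5% of theory and the decrease beats both that observed error and the spread between flasks.

Finally, I'll begin interpretation with serine and methionine. Label in fragments missing the carboxyl carbon supports direct incorporation, whereas label confined to that carbon could be recaptured ¹³CO₂.

Starvation is an unconfirmed explanation, and one day is a rough guide resting on few data. My late sample will tell me how large the loss is here.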